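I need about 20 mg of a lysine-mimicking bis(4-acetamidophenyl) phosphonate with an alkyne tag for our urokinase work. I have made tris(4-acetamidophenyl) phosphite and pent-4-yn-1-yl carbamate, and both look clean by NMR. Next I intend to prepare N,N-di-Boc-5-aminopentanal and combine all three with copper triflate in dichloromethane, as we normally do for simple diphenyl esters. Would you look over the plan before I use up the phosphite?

Change the aldehyde first. Although double Boc protection blocks ring closure, it gives no more than about 5% in this condensation, possibly through Lewis acid cleavage of one Boc. Use 5-azidopentanal, for which about 60–70% is a reasonable hope.

Heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. Extract with ether and wash away all inorganic azide before dichloromethane, acid or copper is involved. Because small azides can explode, use a shield, stay small and never distil. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature.

Your usual catalyst and solvent should change too. For this phosphite, use boron trifluoride etherate in acetonitrile, stirring the three components for 16 hours at room temperature.

Unmask the amine with polymer-supported triphenylphosphine in THF over about 72 hours, including water to hydrolyse the intermediate, and filter. Look for loss of the infrared azide band, and verify the alkyne and both esters by NMR and mass spectrometry. Examples are few, so measure both final yields on a small portion before committing your stock.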